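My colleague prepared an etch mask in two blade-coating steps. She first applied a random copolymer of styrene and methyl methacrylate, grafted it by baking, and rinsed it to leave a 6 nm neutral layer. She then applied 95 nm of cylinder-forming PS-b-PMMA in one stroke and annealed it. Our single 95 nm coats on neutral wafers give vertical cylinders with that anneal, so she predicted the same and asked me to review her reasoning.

Stacked block copolymer coats can keep a boundary long enough for each layer apparently to form its own domains, and the resulting orientation can survive prolonged heating. When a film is built that way, a single coat of matching total thickness is an unreliable guide, and one starts from how the individual layers order and join.

Her first coat, however, was a grafted random copolymer. It has no long blocks to microphase-separate and simply provides the neutral surface. All the material capable of forming cylinders arrived in one stroke, so there are no separately ordering layers to reconcile.

Her comparison is therefore the right one. She correctly counted 95 nm as the film thickness, left the 6 nm brush out of that figure, and chose a reference with the same surface condition and heat treatment. Vertical cylinders are the reasonable expectation, and extra thin coats or interrupted anneals are not needed to justify it. I recommend that she take the normal inspection image and continue to the etch as planned.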